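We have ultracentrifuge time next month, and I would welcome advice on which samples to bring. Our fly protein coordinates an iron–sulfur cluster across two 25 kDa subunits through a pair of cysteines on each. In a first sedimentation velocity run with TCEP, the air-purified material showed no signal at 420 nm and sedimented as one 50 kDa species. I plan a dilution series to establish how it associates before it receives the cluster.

Spend the rotor positions on chemically different samples. Sedimentation weighs a particle accurately without telling you what joins it, and your chains could be clamped by a metal acquired during expression. Zinc would give no 420 nm signal, would tolerate TCEP and might hold throughout your dilutions.

The essential pair is untreated protein and protein held overnight at room temperature in 100 mM dipicolinic acid plus 25 mM MOPS at pH 7.0. Exchange both into identical degassed, reducing buffer and match their concentrations. Remove the chelator thoroughly, since it absorbs in the ultraviolet.

Bring the same pair for an alanine mutant of the bridging cysteines, once CD shows it is folded. Also bring stripped wild type and mutant freshly reconstituted with iron and sulfide, desalted and sealed into cells anaerobically. Scan those at 280 and 420 nm.

Assign an apo monomer if chelation and mutation each give 25 kDa and cluster restores a colored 50 kDa species only in the wild type. Persistent dimer suggests a real interface, provided the metal is demonstrably gone. Direct evidence for these bridges is scant, so save treated and untreated aliquots for ICP-MS.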